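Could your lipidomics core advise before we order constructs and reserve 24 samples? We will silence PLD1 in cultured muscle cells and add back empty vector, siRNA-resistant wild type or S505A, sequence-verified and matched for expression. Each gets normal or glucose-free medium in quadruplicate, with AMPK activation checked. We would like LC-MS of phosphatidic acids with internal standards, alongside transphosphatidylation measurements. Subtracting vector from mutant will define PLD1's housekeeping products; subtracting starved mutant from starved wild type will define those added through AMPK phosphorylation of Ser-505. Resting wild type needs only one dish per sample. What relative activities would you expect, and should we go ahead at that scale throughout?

LC-MS registers phosphatidic acid pools, which also reflect acyltransferases, diacylglycerol kinases, PLD2 and removal. Transphosphatidylation reports PLD activity more directly. The subtractions assign these signals to two functions of PLD1, which requires that S505A keep normal resting activity and lose only the response to AMPK.

Several alternatives are already controlled. Sequencing and matched expression exclude a wrong or scarce protein, siRNA resistance permits rescue, and the vector accounts for residual PLD1 and other background sources. The AMPK check confirms that starvation worked, and internal standards handle recovery.

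None of these shows that the mutant is a normally working enzyme. If it is, resting wild type and mutant should be similar and above vector, with starvation raising wild type substantially more. But Ser-505 might also support basal activity, through resting phosphorylation, localization or interaction with activators. Cultured cells have some AMPK activity even in glucose. The mutant could then lie well below resting wild type, even near vector in both media. The facts given do not settle which pattern will hold, so no fold change can be promised.

In the second case, mutant minus vector would be a small difference between large backgrounds, and starved wild type minus starved mutant would label nearly all PLD1 output as AMPK-driven. The full design would reveal the resting mismatch, but only after consuming 24 samples. Likewise, one dish sufficing for wild type says little about resolving a weaker mutant. Pooling dishes helps if detection is limiting, but cannot restore missing activity or remove biological background.

Order the constructs, but hold the reservation until a small replicated transphosphatidylation comparison of vector, wild type and S505A has been run in normal medium at one dish each. If the mutant matches wild type and clearly exceeds vector, proceed at that scale throughout. If it is substantially weaker, abandon it as the housekeeping reference rather than simply scaling up. Define resting products from wild type minus vector, and the starvation increment from the change in that difference, leaving its attribution to Ser-505 open.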